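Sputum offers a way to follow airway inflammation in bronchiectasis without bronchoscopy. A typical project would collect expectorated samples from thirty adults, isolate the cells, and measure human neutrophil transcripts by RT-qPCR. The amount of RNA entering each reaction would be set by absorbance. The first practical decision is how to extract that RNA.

An eliminator column alone may leave bacterial DNA that inflates these readings, as it does in stable COPD sputum. There, small beads paired with RNeasy Plus Mini remove detectable DNA and yield better template than repeated DNase, whereas beads with TRIzol leave DNA behind. The same pairing could clear bronchiectasis samples. Vortex the cells for 5 minutes in the kit's lysis buffer with mixed 0.5 and 1.0 mm ceramic beads, spin, and pass the supernatant through its eliminator column before purification. Run universal bacterial PCR without reverse transcription, and reserve DNase for positive samples with clean blanks.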